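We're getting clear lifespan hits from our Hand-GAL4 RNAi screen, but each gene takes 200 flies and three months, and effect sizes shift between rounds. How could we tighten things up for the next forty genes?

I'd first check that the hits are cardiac, because Hand-GAL4 also drives in pericardial nephrocytes, wing hearts and some other tissues. Retest your best few with tinC-GAL4 and the nephrocyte driver Dot-GAL4 before committing to forty more. Check each cross for blistered or torn wings, which may trap flies in food and inflate a hit. For affected genes, retest with all knockdowns' and controls' wings clipped on eclosion day.

Then screen in two stages. Run 60 to 80 flies of one sex per gene at 29°C, which roughly halves the time, once you've confirmed that known hits hold there. Save full 25°C lifespans, a second hairpin and heart imaging for the strongest candidates.

To steady effect sizes, include a library-matched control hairpin and a known hit in every round. Fix larval density and food batch, randomize coded vials, and compare within rounds, treating vials as replicates. Expect top hits to shrink somewhat on retesting, since you selected them for looking large.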